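Hi-C sequencing, which records contacts between stretches of DNA, can also be used to count chromosome copies. But counting every read overestimates the inactive X, possibly because its folding changes how many internal contacts are recovered. Contacts between chromosomes give a fairer count.

Network biologists ask whether disease genes have unusual connections. Random controls usually exaggerate the difference, because disease genes cluster in functions with distinctive wiring of their own. Controls matched for function separate the two. In both fields, a bystander trait may be moving the score.

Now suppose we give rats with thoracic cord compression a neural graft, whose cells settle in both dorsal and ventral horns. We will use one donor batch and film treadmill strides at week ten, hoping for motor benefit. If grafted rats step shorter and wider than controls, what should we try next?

Again the groups may differ in something else that feeds the score, which would be mistaken for our target. The dorsal horn processes pain, so tenderness could be our folding or gene function, and we might abandon a useful graft.

In compressed mice, better motor capacity can coexist with greater sensitivity and worse gait, probably from guarding. For rats on treadmills, we must check. Repeat with shams, adding von Frey and tail flick tests at baseline and every two weeks. Then, like the chromosome counters, choose a less exposed measure: swimming, which takes weight off the paws. Add rotarod, training only at the endpoint lest exercise become therapy, and rank motor capacity on those two.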